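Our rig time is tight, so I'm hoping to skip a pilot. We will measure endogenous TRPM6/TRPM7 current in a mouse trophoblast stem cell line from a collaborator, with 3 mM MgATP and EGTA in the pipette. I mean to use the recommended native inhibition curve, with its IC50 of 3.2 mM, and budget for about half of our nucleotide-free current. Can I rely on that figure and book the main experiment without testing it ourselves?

Use it for a draft booking, but run the pilot before you commit. You have picked the right starting curve. Native TRPM6 weakens MgATP inhibition only about twofold, from an IC50 of 1.5 mM, so the insensitivity of heteromers overexpressed in HEK 293 cells would have misled you. Your arithmetic is right as well: 1 / (1 + (3/3.2)^1.8) is about 0.53, assuming that saturating MgATP blocks everything.

However, the curve applies to an EDTA solution, and you will use EGTA. EGTA binds Mg2+ much more weakly, and free Mg2+ is itself an inhibitor. Your collaborator's line could also have less TRPM6. Here is how to check both the cells and the solution.

1. Make the reference solution from 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA, at pH 7.2. Prepare one version without nucleotide and one with 5 mM MgATP as calculated in WebMaxC.

2. Patch a few cells with each, switching back and forth within the same sessions. Take the outward current at +80 mV, 400 seconds after break-in, and normalise to capacitance.

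3. Divide the MgATP mean by the nucleotide-free mean. About 30% says that the curve suits your cells in that solution. About 10% resembles cells without TRPM6, though it doesn't prove that yours lack it.

4. If you are well off 30% on either side, record at several MgATP concentrations and fit your own IC50 and slope.

5. Whatever the outcome, interleave a few cells in your EGTA solution with and without 3 mM MgATP, because agreement in EDTA doesn't validate another chelator.

6. If you want to know how much inhibition free Mg2+ causes alone, add a nucleotide-free group with free Mg2+ matched to the MgATP solution.

Confirm the booking once you have calculated cell numbers from the amplitude and scatter in step 5.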